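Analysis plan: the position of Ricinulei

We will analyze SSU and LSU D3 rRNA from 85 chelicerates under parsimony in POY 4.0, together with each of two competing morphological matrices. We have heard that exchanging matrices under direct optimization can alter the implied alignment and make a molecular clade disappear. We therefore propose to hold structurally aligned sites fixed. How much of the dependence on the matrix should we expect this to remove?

Two rival matrices will share the same length-variable chelicerate rRNA, which is just where this instability is known. Under equal costs, the full procedure below should make relationships among orders more stable, but no particular fraction of the problem can be promised. The likely cause is that nucleotides realign in morphology's favor, although morphology may instead be outvoting weak support from freely aligned sequences. Nor can the gain be assigned wholly to fixed sites, because fragment boundaries and helix treatment change with them.

1. We will align to structural templates, first inside groups and then between them. Doubtful regions will be folded in Mfold, consensus structures inferred in RNAalifold, and stems verified by compensatory substitutions.

2. As the central step, secure regions will be read as prealigned, with equal costs and gaps as a fifth state. Each ambiguous region will form a separate unaligned fragment, with variable stem tips included in their loops.

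3. Non-homologous helices will occupy different fragments. Helix presence will count as one character, and nucleotides of novel helices will be excluded.

4. Morphology will have weight one under equal costs. Alternative schemes will alter costs in ambiguous regions only, with morphological weight = molecular tree length under the scheme / molecular tree length under equal costs.

5. We will select the scheme minimizing (combined length − summed separate partition lengths) / combined length and give Bremer values. Steps 3 to 5 are practical conventions with no demonstrated advantage over alternatives.

6. Each partition will also be searched alone to expose clades lost on combination.

We expect molecular searches to take roughly a ninth of the unconstrained time. Sensitivity to costs will remain, structural misalignments will be frozen, and agreement between matrices will not prove a placement correct. We will report the constrained combined trees even if freer alignment yields slightly shorter ones, and leave Ricinulei unplaced should its position still depend on the matrix.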